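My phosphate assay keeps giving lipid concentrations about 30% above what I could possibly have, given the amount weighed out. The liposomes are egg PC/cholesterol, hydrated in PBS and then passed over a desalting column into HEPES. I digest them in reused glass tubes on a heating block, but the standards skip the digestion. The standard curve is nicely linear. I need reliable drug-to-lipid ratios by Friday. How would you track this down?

I'd suspect leftover PBS first. It contains about 10 mM phosphate, so a little column breakthrough could explain the excess. One run should separate the possibilities:

1. Pass lipid-free PBS through an identical column and assay the usual liposome fraction. If it contains phosphate, desalt again with a smaller load, and hydrate in HEPES saline next time.
2. Digest water blanks in reused and new tubes. Colour only in the reused ones indicates residue, so use new or acid-washed glass.
3. Compare digested and undigested standards. Evaporation and acid loss can bias results despite good linearity, so digest everything together and match final volumes.

For Friday, use new tubes, digested standards and twice-desalted samples, measuring drug in the same fraction. Check recovery with a known egg PC solution, remembering that cholesterol contributes no phosphorus. Your fallback is the Stewart assay with egg PC standards, which tolerates inorganic phosphate.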